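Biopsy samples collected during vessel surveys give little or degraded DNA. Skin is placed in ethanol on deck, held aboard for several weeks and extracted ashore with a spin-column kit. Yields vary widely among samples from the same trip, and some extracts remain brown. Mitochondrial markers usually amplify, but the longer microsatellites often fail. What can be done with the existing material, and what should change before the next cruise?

The likeliest problem is degradation in storage, with PCR inhibitors adding to it in the brown extracts. Wet tissue dilutes ethanol, and thick pieces preserve slowly, especially when warm. Mitochondrial markers survive because they have many more copies.

For the existing material, I'd work in this order.

1. Move the remaining tissue into fresh 95 to 100% ethanol at minus 20 °C or colder.
2. Run a dozen good and bad extracts on a gel and quantify by fluorometry, since pigment distorts absorbance. Amplify a long locus neat and at 1:10, and spike some of each extract into a working control. Improvement on dilution or a suppressed control means inhibition, while a low smear with only short loci working means degradation.
3. For inhibition, probably from melanin, add BSA at about 0.4 µg/µl to the PCR or use an inhibitor removal column.
4. For low yield, re-extract 10 to 20 mg of finely minced skin, including the deeper epidermis and trimming off any blubber. Let the ethanol evaporate, digest overnight with proteinase K at 56 °C, spin out debris and elute in 50 µl of warm buffer. Overloading and incomplete digestion both cause erratic yields.
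5. For degradation, use loci under about 200 bp and genotype weak samples three times, because allelic dropout creates false homozygotes. A SNP panel with short amplicons is the fallback.

On the next cruise, the best change is to freeze samples promptly in liquid nitrogen or a minus 80 °C freezer. Otherwise, keep biopsies on ice, separate the skin, slice it 2 to 3 mm thick and put it in at least ten volumes of undenatured 95% ethanol. Replace the ethanol after a day or two and keep the tubes in the ship's freezer. Salt-saturated 20% DMSO is a good alternative where refrigeration or carrying flammables is difficult. Split each biopsy between two tubes, and use ethanol-proof labels.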